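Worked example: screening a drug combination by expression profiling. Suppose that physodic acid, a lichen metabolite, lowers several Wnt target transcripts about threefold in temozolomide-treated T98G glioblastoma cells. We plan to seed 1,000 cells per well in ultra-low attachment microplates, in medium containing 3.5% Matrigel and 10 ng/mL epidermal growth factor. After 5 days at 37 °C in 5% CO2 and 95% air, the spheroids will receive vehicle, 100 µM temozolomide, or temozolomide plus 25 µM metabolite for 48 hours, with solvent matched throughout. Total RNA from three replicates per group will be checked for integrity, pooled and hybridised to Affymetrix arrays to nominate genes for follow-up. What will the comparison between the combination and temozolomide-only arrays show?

I'll start with what separates the two arrays. Both samples have had the same Matrigel, growth factor, solvent and temozolomide, so the added metabolite is the only planned difference. Matrigel and epidermal growth factor may shift baseline signalling, but I am taking the threefold reduction as given in these spheroids, so the question is whether the measurement preserves it.

My first concern is pooling, which leaves one array per condition and no estimate of biological variation. To erase a threefold drop, though, one replicate would have to be badly aberrant or dominate the pool. With intact RNA mixed in equal amounts, that is unlikely. Pooling costs me gene-level significance tests, which is acceptable when I am only nominating candidates.

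Next I wonder about signal. Spheroids started from 1,000 cells give modest amounts of RNA, but combining wells and using standard amplification should supply enough. Arrays compress ratios, especially near background, so a weakly expressed target could be missed. A well-expressed one should remain clearly changed.

Finally, extra toxicity from the combination could alter stress and cell-cycle genes, including Wnt targets such as MYC, CCND1 and BIRC5 that also follow proliferation. That affects how I explain their decrease, but it wouldn't conceal it. A more selective target such as AXIN2 would help with interpretation.

I therefore expect the combination array to show those Wnt targets lower than the temozolomide-only array, by roughly two- to threefold, or a log2 difference of about −1 to −1.6, among other changed transcripts. That is a sound basis for nominating them. I would keep some unpooled RNA for RT-qPCR confirmation and add a metabolite-only group in the follow-up, since this comparison shows the effect of adding physodic acid to temozolomide and cannot by itself establish synergy.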